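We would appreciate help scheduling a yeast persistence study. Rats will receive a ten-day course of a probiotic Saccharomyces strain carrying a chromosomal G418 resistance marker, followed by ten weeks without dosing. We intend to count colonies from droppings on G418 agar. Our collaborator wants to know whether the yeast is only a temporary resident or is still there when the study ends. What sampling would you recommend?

Culture droppings weekly, and reserve the residency verdict for a terminal sampling of every rat. Fecal culture can miss two to three months of gut carriage by derivatives of one Klebsiella pneumoniae strain in streptomycin-pretreated male mice. That has not been established for yeast in rats, so build in a direct comparison.

At week ten, take fresh droppings from each animal, including those long negative. Then recover the contents of its proximal intestine, ileum, cecum and colon individually. Weigh, suspend, dilute and spread all five samples on the same G418 medium. Process undosed rats and recently dosed, shedding rats alongside them, and check that the colonies are your yeast.

Your table should show the load, detection limit and share of positive rats for each location. Put the length of shedding in another table. If nothing grows, say the yeast was undetected at those locations and limits, as sparse cells could remain. If any segment yields it while the droppings do not, tell your collaborator that the rat carries it without detectable shedding.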